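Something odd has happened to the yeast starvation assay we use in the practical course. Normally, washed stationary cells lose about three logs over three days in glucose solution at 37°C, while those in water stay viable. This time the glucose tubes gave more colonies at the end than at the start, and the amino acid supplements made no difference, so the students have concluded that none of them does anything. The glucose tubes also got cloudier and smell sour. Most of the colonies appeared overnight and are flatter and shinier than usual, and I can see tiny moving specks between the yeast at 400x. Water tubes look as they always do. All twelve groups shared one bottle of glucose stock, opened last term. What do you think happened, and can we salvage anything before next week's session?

Your glucose stock is almost certainly contaminated with bacteria. Motile specks, sour cloudy tubes and overnight colonies all fit, and the normal water tubes point away from the yeast culture. The students were mostly counting bacteria, so their results say nothing about the amino acids.

There is time to repeat it:

1. Spread 100 µl each of the old glucose and supplement stocks on LB or YPD, and incubate overnight at 30 to 37°C to confirm the source. Seal and autoclave contaminated material afterwards, since the organism is unknown.
2. Start yeast from a clean colony today, allowing two days to reach stationary phase.
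3. Make fresh glucose and supplements, filter sterilise them, and give each group its own aliquots.
4. Rerun water, glucose and supplemented tubes, plus a glucose blank without yeast. Three days of incubation and two for colonies makes about seven altogether. If time is short, students can plate your samples in class.
5. If you normally use 2% glucose, have half the groups use 10 mM (1.8 g/L), which can kill just as well while revealing amino acid protection that 2% hides. This may vary with strain, so check that their unsupplemented cells still die, and compare both doses before calling a supplement inactive.

If you kept the plates, you could count any distinguishable yeast colonies, but treat the numbers as illustrative, because the bacteria will have consumed nutrients and acidified the tubes. Replating on antibiotics won't undo that.

Have the students diagnose the problem themselves, starting with how counts could rise in a tube containing only sugar and water, and why a failed control undermines their conclusion.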